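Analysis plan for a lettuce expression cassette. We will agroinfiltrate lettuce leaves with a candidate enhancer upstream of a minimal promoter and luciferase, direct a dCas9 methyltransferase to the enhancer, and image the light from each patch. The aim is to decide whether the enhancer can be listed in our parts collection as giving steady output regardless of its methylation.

We will add a targeted demethylation arm, using dCas9-TET1cd, and analyze it alongside the methyltransferase arm. In Nicotiana benthamiana leaves, a reporter that gains no noticeable signal from a methyltransferase can dim markedly when demethylated. That contrast is known for one methylation-activated element, so we will treat our enhancer's starting methylation in lettuce as unknown. An unchanged signal in the methyltransferase arm alone will not qualify it as steady.

Three guides, one central and one at each end of the enhancer, will be infiltrated and analyzed separately. Guide choice can decide whether a response appears, and averaging could bury it.

For each guide, the primary comparison will be light output with active TET1cd against output with catalytically dead TET1cd. A scrambled guide will control for untargeted effects, dCas9 alone for binding, and a methylation-independent element such as LAP1 for general changes in expression.

A reproducible change with any one guide that requires active TET1cd and spares the control element will exclude the enhancer from the steady-output list, even with a flat methyltransferase result.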